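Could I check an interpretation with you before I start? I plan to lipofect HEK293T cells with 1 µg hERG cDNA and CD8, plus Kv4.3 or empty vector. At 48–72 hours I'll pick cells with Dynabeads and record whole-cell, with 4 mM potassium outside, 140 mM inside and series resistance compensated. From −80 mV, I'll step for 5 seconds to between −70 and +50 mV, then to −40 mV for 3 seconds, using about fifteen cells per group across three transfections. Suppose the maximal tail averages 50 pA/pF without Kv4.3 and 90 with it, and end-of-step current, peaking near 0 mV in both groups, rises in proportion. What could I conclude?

The pipette records every conductance in the cell, so my first question is whether the extra current could be Kv4.3 itself, or leak. Kv4.3 inactivates over tens to hundreds of milliseconds, so it should give an early transient and be essentially gone after 5 seconds. Returning to −40 mV won't appreciably reopen it, whereas hERG recovers from inactivation and gives a large, slow outward tail. Nonselective leak would be inward at −40 mV, so it couldn't supply an extra 40 pA/pF of outward current.

The end-of-step current agrees. Leak or endogenous potassium current would keep growing towards +50 mV, but yours peaks near 0 mV in both groups and scales with the tail, just as hERG should.

Provided the difference holds across your three transfections and exceeds the scatter, you could conclude that Kv4.3 coexpression raises functional hERG current density about 1.8-fold in these cells, whether through more surface channels or more current per channel.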